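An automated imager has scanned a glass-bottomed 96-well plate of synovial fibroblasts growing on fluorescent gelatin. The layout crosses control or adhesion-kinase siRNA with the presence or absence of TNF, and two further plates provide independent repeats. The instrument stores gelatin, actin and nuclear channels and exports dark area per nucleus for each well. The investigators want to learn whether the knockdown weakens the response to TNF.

A pixel darkens when its gelatin is gone, whether enzymes dissolved it or a cell pulled it away. With digested area A, torn area T and N nuclei, the export is therefore:

M = A/N + T/N.

Define the interaction I as the TNF effect in knockdown wells minus the TNF effect in control wells. Because this involves only subtraction:

I(M) = I(A/N) + I(T/N).

The last term vanishes only if TNF changes tearing equally in both backgrounds. Yet altered adhesion may make only knockdown cells tear, and TNF may modify that. Digested spots are tiny, so a few rips can erase, create or invert an interaction. M alone cannot separate the terms, which leads to this procedure.

1. Retrieve uncorrected images from all four groups and view gelatin with actin. Intact control wells do not establish that T is zero elsewhere.
2. Identify T with well identities concealed. Displaced gelatin piles up, so look for abrupt gaps with bright, puckered margins. Dissolved gelatin generally leaves no such margin. Neither size nor lying outside a cell settles the matter.
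3. Mask tears and folds before estimating background, since both distort it, and bar them from A.
4. Fix one cutoff between intact and plainly digested coating. Divide A by nuclei from the same unmasked territory, then recompute I for each plate.
5. Record the percentage of cells with actin puncta above digested spots, because area can change without more cells participating.
6. Present T, the proportion of cells dropped, and I before and after masking, since the dropped cells may be those most affected. If A and T are inseparable in any group, that group and the interaction cannot be quantified.

The algebra is exact, but the visual sorting is unproven. Test it in wells containing GM6001, where metalloprotease inhibition should shrink A and leave T. If T dominates, pilot firmer crosslinking or earlier fixation across the plate.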